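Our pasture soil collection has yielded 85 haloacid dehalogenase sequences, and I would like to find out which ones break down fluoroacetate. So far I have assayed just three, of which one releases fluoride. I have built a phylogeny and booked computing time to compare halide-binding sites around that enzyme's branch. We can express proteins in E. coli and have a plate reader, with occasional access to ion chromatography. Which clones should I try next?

Sample across the whole collection. Defluorinators are scattered among enzymes that only dechlorinate, and simulated pocket size will not reliably tell them apart. Because the C-terminus and other positions outside the pocket contribute, you want a predictor that sees entire sequences. Three labels cannot train one, so first assay representatives of each sequence cluster.

Wash expressing cells twice in HEPES, as phosphate interferes, and give them 1 mM fluoroacetate for 24 hours at 37 °C. Combine 200 µL of supernatant with 40 µL of reagent containing 400 µM xylenol orange, 250 µM zirconium and 7.8 M HCl. Read within 15 minutes against matrix-matched standards. An A480/A540 above 1.8 is positive, and below 1.2 is negative. Run chloroacetate too, to recognize dead protein, and verify purified hits by chromatography.

Then align the complete sequences using structural information, one-hot encode variable positions and train a 1,000-tree random forest. Evidence for such rankings is still thin, so check yours on withheld clusters against nearest-homolog guesses. Pursue mostly diverse high scorers if it works, and keep sampling broadly if neither does.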